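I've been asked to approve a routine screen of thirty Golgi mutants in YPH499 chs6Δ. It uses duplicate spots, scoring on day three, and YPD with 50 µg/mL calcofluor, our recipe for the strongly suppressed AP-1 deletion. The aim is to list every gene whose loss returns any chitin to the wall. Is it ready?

The recipe was settled on one responsive target and now has to judge thirty others. Thresholds vary, and a capable system that falls short of its own can give no sign at all. I'm reminded of neuron labelling, where a dilution of activating vector that suits the hippocampus can leave infected cerebellar cells dark, probably because they need more to switch on.

Partial suppressors would be my dark cells, growing happily and dropping off the list. So it isn't ready.

The neurons call for more activator, but I can't copy that: doubling calcofluor on YPD can inhibit trafficking mutants with no gain in chitin. The change I'll request is synthetic complete agar, still at 50 µg/mL, with 70 mM potassium phosphate at pH 7.0 to keep the dye dissolved. It probably works by raising chitin production. Before we pour the full batch, it should distinguish weakly restored chs6Δ apl6Δ from the parent without inhibiting unrestored chs6Δ apl1Δ.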